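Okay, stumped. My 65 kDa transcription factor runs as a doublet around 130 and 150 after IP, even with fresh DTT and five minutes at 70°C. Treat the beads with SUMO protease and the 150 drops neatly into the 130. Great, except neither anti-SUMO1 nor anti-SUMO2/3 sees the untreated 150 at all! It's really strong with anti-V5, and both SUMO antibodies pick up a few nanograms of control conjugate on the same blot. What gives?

I'd suspect the 150 is a SUMOylated, SDS-resistant dimer. These can hide SUMO epitopes even on a blot while V5 stays accessible.

To check, split an IP made with NEM and incubate longer in reducing 2× SDS loading buffer. Conditions vary, so try 5, 15, 30 and 60 minutes at 95°C. If it degrades or aggregates, go cooler for longer, or try 8 M urea sample buffer at room temperature. Probe for V5 and SUMO beside your usual sample. V5 dropping to 65 and about 85, with SUMO appearing at 85, supports masking. No shift means incomplete dissociation or anomalous migration.

If monomers stay blank, load ten times more IP beside a V5 standard to estimate the amount. Also compare active protease with buffer alone and NEM-inactivated enzyme, all with phosphatase inhibitors. Collapse only with active enzyme supports SUMO. Then try mass spectrometry or HA-SUMO coexpression, still dissociating before blotting.

Does your construct have a SUMO solubility tag? Yeast Smt3 would be cleaved yet missed by both antibodies.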